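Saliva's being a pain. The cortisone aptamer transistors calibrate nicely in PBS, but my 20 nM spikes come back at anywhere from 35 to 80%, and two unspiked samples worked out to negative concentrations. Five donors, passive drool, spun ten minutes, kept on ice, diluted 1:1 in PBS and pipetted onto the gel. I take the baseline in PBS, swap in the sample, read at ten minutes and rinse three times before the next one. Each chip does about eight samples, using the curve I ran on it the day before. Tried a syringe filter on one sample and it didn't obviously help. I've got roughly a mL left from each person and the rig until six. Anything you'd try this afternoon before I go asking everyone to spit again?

Yes, try baselining and calibrating in saliva today, with everything at one temperature. My best bet is that switching from PBS to saliva shifts the signal through pH, salt and protein effects, which would explain the negative values. Cold samples, yesterday's curve and fouling over eight samples are the next suspects.

1. Run a PBS blank and a 20 nM standard first, which costs no saliva. If they miss yesterday's curve, recalibrate, using your freshest chip. Then repeat both, chilled like your samples. Cortisone is neutral, so the signal relies on the aptamer changing shape, and temperature may weaken, erase or reverse it even while binding persists. If the step from blank to standard changes size or sign, temperature matters for yours, and a new baseline won't fix it.

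2. Pool 200 µL from each donor and spin hard, around 10,000 g for ten minutes. Dilute 1:1, using stronger PBS to bring the pH and conductivity close to your standards. Let everything reach the temperature you calibrated at. Skip the filter, which can bind steroids.

3. Put the pool on and watch for 20 to 30 minutes. If it's still moving at ten, you've been reading before the gel equilibrates, so wait longer.

4. With the settled pool as baseline, add 5, 10, 20 and 40 nM cortisone without PBS rinses between. A slope matching PBS means any remaining problem is mainly an offset, while a shallower one means saliva suppresses the response and you need matrix-matched standards.

5. Repeat the PBS blank and standard. A shifted blank suggests carryover or drift, so rinse until the baseline returns. A smaller response suggests fouling, so run fewer samples per chip.

6. If time allows, repeat the additions on your best and worst donors. If their slopes differ, try a fourfold dilution, sensitivity permitting, or calibrate each sample separately.

Saliva already contains cortisone, often around 10 to 30 nM, so check that your spikes aren't reaching the flat part of the curve. Standard addition won't remove an offset, so absolute values need a charcoal-stripped saliva blank or a scrambled aptamer reference, ideally checked by LC-MS.

Freeze half of each donor's sample now for that comparison, and hold off on collecting more.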